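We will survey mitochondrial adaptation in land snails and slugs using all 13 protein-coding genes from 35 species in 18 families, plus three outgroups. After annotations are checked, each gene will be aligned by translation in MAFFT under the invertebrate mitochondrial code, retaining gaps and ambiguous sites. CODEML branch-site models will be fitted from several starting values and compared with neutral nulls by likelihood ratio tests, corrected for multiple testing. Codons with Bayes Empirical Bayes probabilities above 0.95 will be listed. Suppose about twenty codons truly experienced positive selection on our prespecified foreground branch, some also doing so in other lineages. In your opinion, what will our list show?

Let's start with what the branch-site method needs. It was developed largely around nuclear genes at moderate divergence, where each column holds homologous codons and synonymous changes can still be estimated. We are giving it 18 families of an old group with unusually fast mitochondrial evolution.

Homology is our first difficulty. The cox1 gene will align well, but atp8, nad2, nad6 and nad4L vary greatly in sequence, and often in length. Translation preserves the reading frame without guaranteeing that the right residues share a column. When we retain uncertain regions, a misaligned foreground stretch looks like a burst of amino acid replacements. Just a few such codons can make a gene significant and earn probabilities above 0.95, and at this depth we should expect some. Multiple starts and testing corrections cannot help, because they accept the alignment as true.

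Next, synonymous sites will be largely saturated on long branches, weakening the comparison on which the test rests. Our twenty codons average only one or two per gene, and each can leave only a little evidence on one branch. Even with a perfect alignment, few would pass both the corrected gene test and the 0.95 threshold.

We also assume that background lineages never experience positive selection. Codons selected elsewhere violate that assumption and may be absorbed into the neutral class. A method such as MEME, which allows episodes across the tree, could flag quite different sites, although it answers a different question.

We should therefore expect a short, possibly empty list that misses most of the twenty, and any entries in gappy, variable regions may well be artefacts. Before interpreting it, we should mask unreliable columns, try a codon-aware aligner such as PRANK, inspect synonymous branch lengths and compare methods. Simulating twenty selected codons on our tree, with indels and realignment, would show how few we can recover. Surviving sites remain candidates, and absence from the list says very little.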